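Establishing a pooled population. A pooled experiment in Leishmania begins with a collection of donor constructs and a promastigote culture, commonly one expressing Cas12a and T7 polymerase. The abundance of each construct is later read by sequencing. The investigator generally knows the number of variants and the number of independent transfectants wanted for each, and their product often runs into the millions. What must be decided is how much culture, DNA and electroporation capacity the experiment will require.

Large libraries are best made in a few densely loaded cuvettes, combining Cas12a cleavage with the Lonza Basic Parasite Nucleofector kit. About 1% of cells then become transfectants. Homemade Tb-BSF is some twenty times less efficient under the same program and suits only smaller jobs.

The number of cuvettes is variants × coverage ÷ (cells per cuvette × efficiency). Thus 20,000 variants at 400-fold coverage require eight, and about sixteen should be ordered.

1. Combine 10 µg each of linearized donor and validated 18S crRNA template in 20 µL of water, and heat-sterilize.
2. Harvest 10⁸ cells, wash in Tb-BSF, and resuspend in 100 µL of kit reagent.
3. Mix, and pulse once in the kit cuvette (Nucleofector 2b, X-001).
4. Recover in 20–50 mL. Apply donor selection at six hours, retaining Cas12a selection.
5. Passage at 10⁷/mL, transferring more viable transfectants than variants × coverage.

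The planning rate derives from a single laboratory's L. mexicana work, and species vary. It should be verified by immediate limiting dilution, where efficiency is −ln(empty fraction) divided by cells seeded per well.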